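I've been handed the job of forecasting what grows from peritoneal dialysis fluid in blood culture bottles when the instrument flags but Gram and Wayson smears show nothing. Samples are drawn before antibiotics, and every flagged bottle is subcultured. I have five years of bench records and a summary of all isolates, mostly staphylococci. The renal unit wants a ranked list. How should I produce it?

Treatment suppressing growth is the obvious worry, but sampling precedes antibiotics.

What holds my attention is that these bottles are defined by two negatives obtained in nearly the same way. A second test with the first one's vulnerability adds little where that vulnerability matters, so the residue can be quite unlike the starting population. I remember that a network trained on artificial dye mixtures can pass artificial tests and still fail on real mixtures, probably because training and testing share unrealistic spectra.

For me, the shared premise is that a drop on a slide reveals what is in the bottle. Copying the summary could overrank conspicuous staphylococci and bury something rarer. In adult blood cultures, limited evidence puts yeasts, predominantly Candida albicans, at about half of the double misses. Dialysis fluid may behave differently, so that is just my lead to follow.

I'll take subculture as the reference and use the original smear readings, since reports may have been amended. For each group I'll count Gram detections (G), Wayson-only detections (W) and double misses (M). Then I'll calculate rescue as W/(W+M) and the double-miss rate as M/(G+W+M). The unit will get groups ranked by their share of all double misses, with confidence intervals.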